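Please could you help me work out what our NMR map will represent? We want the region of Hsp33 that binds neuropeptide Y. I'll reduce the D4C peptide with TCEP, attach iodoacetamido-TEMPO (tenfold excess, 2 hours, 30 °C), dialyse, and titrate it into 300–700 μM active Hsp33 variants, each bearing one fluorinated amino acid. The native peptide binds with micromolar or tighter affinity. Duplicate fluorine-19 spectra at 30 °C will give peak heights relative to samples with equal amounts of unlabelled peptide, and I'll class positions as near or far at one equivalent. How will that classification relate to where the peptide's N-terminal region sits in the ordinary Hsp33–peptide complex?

Your signal starts with a nitroxide attached at residue 4, so first consider whether it reaches the NMR tube intact. Residual TCEP can consume some iodoacetamide or reduce some radical, but with modest TCEP and tenfold reagent, most peptide should carry active label. Losses would have to be substantial to make near sites look far, and a mass and EPR check would show that. Dialysis with a membrane that retains the roughly 4 kDa peptide removes free label, which would need to remain at around millimolar levels to cause much general broadening.

Next, the tag could weaken binding, leaving labelled peptide free while the reference peptide binds. At one equivalent and 300 μM protein, however, a dissociation constant of 1 μM gives about 94% occupancy, and a tenfold weakening still gives about 83%. Affinity would have to slip to around 150 μM to leave half the protein empty. That, or relocation to a different site, is unlikely from a small tag on a flexible terminus. Both samples should therefore be mostly complexed, so broadening from binding itself largely cancels, leaving the steeply distance-dependent paramagnetic effect.

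Your classification should thus be a fair, coarse map of where the N-terminal region sits in the ordinary complex. Fluorines within roughly 15 Å of the nitroxide should lose considerable height, while those beyond roughly 25 Å should change little. The flexible tether blurs the boundary and gives extra weight to close approaches, so read near as the neighbourhood visited by residue 4. Far positions may still contact other parts of the peptide.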